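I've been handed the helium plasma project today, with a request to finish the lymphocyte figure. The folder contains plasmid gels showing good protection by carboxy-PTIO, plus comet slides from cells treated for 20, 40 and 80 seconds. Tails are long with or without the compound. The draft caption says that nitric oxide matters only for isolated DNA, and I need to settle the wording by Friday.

I can't support that caption without seeing cells given carboxy-PTIO alone. It can push lymphocyte damage to about 60% by itself, which would hide protection, and plasmid wouldn't reveal that. It looks harmless in some other systems, so I need to check ours.

I'll run unexposed cells with compound, solvent or buffer, matching dose, embedding, time and temperature, plus a positive control. If the compound raises the baseline, subtraction won't help. I'll need milder conditions that still protect plasmid, or another scavenger. For now, I'll write that nitric oxide's cellular role is undetermined.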